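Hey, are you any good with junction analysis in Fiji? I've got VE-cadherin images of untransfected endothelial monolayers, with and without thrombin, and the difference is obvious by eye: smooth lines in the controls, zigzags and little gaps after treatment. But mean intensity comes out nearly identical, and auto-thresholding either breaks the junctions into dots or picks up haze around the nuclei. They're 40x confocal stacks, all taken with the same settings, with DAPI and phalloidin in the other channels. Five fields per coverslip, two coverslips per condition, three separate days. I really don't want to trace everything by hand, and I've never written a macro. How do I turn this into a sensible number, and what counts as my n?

Yes. I'd measure gap area and junction shape, because thrombin mostly redistributes VE-cadherin, leaving mean intensity unchanged.

1. Make maximum projections over a consistent depth around the junctions.
2. On the VE-cadherin channel, run Subtract Background (try a radius of 15 to 20 pixels) and Gaussian Blur (sigma 1 to 2). If haze persists, apply the Tubeness filter.
3. Install MorphoLibJ through the IJPB-plugins update site and run Morphological Segmentation as a border image. Its watershed gives closed outlines even across broken staining. Adjust the tolerance until each cell holds one DAPI nucleus.
4. Excluding edge cells and gaps, measure each cell's perimeter divided by its convex hull perimeter. Smooth cells score near 1, and zigzags raise it.
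5. For gaps, add the phalloidin and VE-cadherin channels, threshold the truly dark regions, and use Analyze Particles to get percentage gap area. Check overlays, since thin cytoplasm can mimic gaps.
6. Tune on a few images from both conditions, then fix the settings. Plugins > Macros > Record writes the commands for Process > Batch > Macro, though use MorphoLibJ's Classic Watershed after Extended Minima and Impose Minima for easier batching.

If segmentation struggles, try Cellpose for the outlines.

Your n is three, the independent days. Average fields within coverslips, then coverslips within each day and condition. Plot the three pairs and use a paired t-test, reporting the effect size too.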